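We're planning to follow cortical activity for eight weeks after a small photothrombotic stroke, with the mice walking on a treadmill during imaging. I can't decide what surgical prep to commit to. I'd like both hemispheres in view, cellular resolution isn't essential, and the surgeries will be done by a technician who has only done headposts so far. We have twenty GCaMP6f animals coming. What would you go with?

I'd use an intact clear-skull prep with a headpost. It shows both hemispheres, usually lasts for months, and is a small step for your technician. You can also induce the stroke through it, so baseline and recovery share the same optics.

1. Expose, clean and dry the dorsal skull without thinning it, and set the headpost behind lambda.
2. Apply a thin layer of cyanoacrylate or clear Metabond, avoiding bubbles. Seal the skin edges and protect the surface with removable silicone.
3. Allow one to two weeks for recovery, habituate to the treadmill, and record three baselines.
4. Induce the stroke with rose bengal and a green spot about 1 mm across, then image at day three and weekly.

Have the technician practice on cadavers, then pilot two or three mice to set the light dose through the finished cap, confirming lesion size histologically. Include shams given light without dye, so you can distinguish recovery from window aging. Record a hemodynamic correction channel and treadmill speed too, since stroke alters both blood flow and walking. Through the skull, blood changes at walking onset can mimic a fast calcium rise and may survive 405 nm correction, so put a few matched GFP mice through the same stroke protocol and check that their corrected traces are flat.

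Thinning gives sharper images, but the bone tends to regrow over eight weeks. A large glass window may reduce the fast artifact, though not the slower dimming. It needs an experienced surgeon, so I'd consider it only if onset responses are your main measure or you later need cellular resolution.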